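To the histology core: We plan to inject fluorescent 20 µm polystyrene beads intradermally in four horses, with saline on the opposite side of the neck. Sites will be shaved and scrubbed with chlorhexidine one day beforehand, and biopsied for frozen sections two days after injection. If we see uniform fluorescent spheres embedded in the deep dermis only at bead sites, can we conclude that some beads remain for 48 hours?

Reply: Your controls receive substantial preparation, so I considered whether it could produce your endpoint. When that happens, control and treatment converge and a real effect gets hidden. Shaving and scrubbing can leave horse skin with microscopic ulcers and inflammation days later despite a normal appearance, and this can mask epidermal injury from an injected material.

You may well see those lesions on both sides of the neck. To confuse your answer, though, preparation would have to create something resembling the beads, and neither ulcers nor inflammatory cells make uniform polystyrene spheres. You are asking only whether some are still present, which finding them settles.

So yes, that conclusion would hold. Keep your preparation and schedule, send the frozen blocks as usual, and we will image both sides with identical settings.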